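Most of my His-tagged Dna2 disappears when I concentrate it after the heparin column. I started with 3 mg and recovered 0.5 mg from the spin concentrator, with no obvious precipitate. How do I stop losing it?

Most likely it's sticking to the membrane or aggregating in the concentrated layer just above it, neither of which need leave a visible precipitate. If you still have the concentrator, rinse the membrane with 200 µl of buffer containing 500 mM NaCl, leaving it for ten minutes on ice. Run that on a gel beside the input, retentate and filtrate. Protein in the rinse points to sticking, while protein in the filtrate means a leaking device. The gel will also show whether you really started with 3 mg.

Next time, I'd avoid the concentrator. Dilute to about 100 mM salt, bind to a 1 ml heparin column and step elute with 500 to 600 mM NaCl, collecting 250 µl fractions. The peak should be around 1 mg/ml or better, which is plenty for most assays. A small nickel column works too, followed by dialysis into storage buffer. Dialysing against 50% glycerol gives roughly another two to threefold concentration.

If you must spin, use a 30 or 50 kDa regenerated cellulose membrane, with at least 300 mM NaCl, 10% glycerol and fresh reducing agent. Add 0.01% Tween 20 if your downstream work allows, and mix gently between five minute spins. Try a small portion first, and stop once the concentration no longer rises as the volume falls.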